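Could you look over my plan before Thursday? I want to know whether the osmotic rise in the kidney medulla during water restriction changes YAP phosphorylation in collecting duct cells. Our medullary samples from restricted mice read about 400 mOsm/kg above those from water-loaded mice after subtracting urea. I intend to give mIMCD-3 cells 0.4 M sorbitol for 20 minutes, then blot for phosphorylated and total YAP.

Go ahead with 0.4 M. Customary doses mislead when the tissue's rise is only about 100 mOsm/kg, because 0.1 M sorbitol can lower YAP phosphorylation through OXSR1, whereas 0.2 M or more raises it. Your rise is 400 mOsm/kg, which corresponds to about 400 mM, so your dose already fits the tissue.

Switch the cells to medium containing 0.4 M sorbitol, give controls plain medium, and lyse at 20 minutes. Expect more phosphorylated YAP relative to total. Results vary between labs, so confirm that direction in independent cultures.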